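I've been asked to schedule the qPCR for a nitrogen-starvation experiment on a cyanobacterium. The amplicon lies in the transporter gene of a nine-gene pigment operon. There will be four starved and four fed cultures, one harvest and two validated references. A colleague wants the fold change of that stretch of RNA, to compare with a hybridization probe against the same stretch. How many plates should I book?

One amplicon in a long operon makes me pause, because co-transcribed genes can move in different directions under stress. If I were using the transporter to describe the pathway, a rise could conceal falling synthesis transcripts, and I'd need wells for all nine genes.

But that error requires extending the result to something unmeasured. My colleague wants two methods compared on the same piece of RNA. The other eight genes may well diverge without altering that number.

I'll run the target and both references as usual. Eight samples with three assays in triplicate take 72 wells. Routine controls without reverse transcriptase for the target take eight more, and water blanks take three. I'll book one 96-well plate.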